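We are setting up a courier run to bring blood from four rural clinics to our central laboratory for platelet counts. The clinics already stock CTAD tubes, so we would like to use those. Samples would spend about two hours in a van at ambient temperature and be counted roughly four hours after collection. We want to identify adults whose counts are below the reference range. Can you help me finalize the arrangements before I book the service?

Each result will come from blood that has been jostled and kept waiting without EDTA. In plain citrate, three hours of gentle rotation clumps platelets and lowers counts by about 30%, so normal people can appear low. CTAD in a van could behave better or worse.

Supply EDTA tubes if you can. If CTAD must stay, test the journey first:

1. Draw two CTAD tubes from each of about ten donors at the central laboratory, and count both immediately.
2. Send one of each pair on a realistic van trip, packed as planned. Leave its partner upright and still.
3. At four hours, invert and recount both.
4. Calculate 100 × (later count − fresh count) / fresh count for every tube, and average for each handling.

Accept only handling that stays within about 4.5% of fresh. If only the traveling tubes fail, eliminate the agitation, which may mean counting at the clinics. If both fail, count sooner. Repeat low results from transported tubes on fresh, promptly counted blood. Book the regular service once the route passes.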